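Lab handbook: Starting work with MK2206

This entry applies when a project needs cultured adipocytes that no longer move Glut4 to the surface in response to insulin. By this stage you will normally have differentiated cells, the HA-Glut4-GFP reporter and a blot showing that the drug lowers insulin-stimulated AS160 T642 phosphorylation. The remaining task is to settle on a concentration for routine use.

The evidence in hand measures phosphorylation, whereas the project needs a block of trafficking. Trafficking can cease with a strong T642 band still present, so chasing a blank lane leads to excess drug.

1. Prepare reporter cells with and without MK2206-resistant Akt2-W80A. Keep expression near endogenous levels to avoid distorting the response.
2. Serum-starve for two hours, then pretreat for 60 minutes with vehicle or 0.01–10 µM drug in half-log steps. Follow with 30 minutes with or without 1 nM insulin, so each dose has its own baseline.
3. Stain without permeabilizing, so only surface HA counts. Record background-corrected HA/GFP for about 50 cells per condition in at least three runs.
4. Divide each dose's insulin-minus-basal difference by the vehicle difference. Adopt the lowest dose within your preset 5–10% tolerance, because more invites off-target effects. Around 1 µM should do.
5. Require normal translocation in W80A cells, both at that dose and without drug, because this attributes the block to Akt.
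6. Compare blots with imaging whenever cells or conditions change, since labs disagree on how general the gap is.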